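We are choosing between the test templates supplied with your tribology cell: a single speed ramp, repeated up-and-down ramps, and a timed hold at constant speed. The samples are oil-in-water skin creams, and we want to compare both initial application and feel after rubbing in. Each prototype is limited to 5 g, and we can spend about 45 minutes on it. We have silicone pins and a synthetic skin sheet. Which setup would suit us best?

I'd use the timed hold with the synthetic skin. It follows one dose as it spreads, breaks down and loses water, so it captures both application and the rubbed-in state.

Start at 32 °C, 0.5 to 1 N and about 50 mm/s for ten minutes, logging quickly from the outset with no pre-shear. Apply a weighed thin film, about 2 mg/cm², and leave the cell uncovered, since a pool of cream won't dry as it does on skin. Compare friction over the first ten seconds and the last minute, plus the height and timing of any peak, which can indicate drag during rub-in.

Three runs with fresh cream will just fit into 45 minutes if you precut the sheet, and will use well under 5 g. Take a fresh piece each time, record a brief bare baseline, and keep room humidity and the delay after dosing consistent. Pilot one cream first, extending the hold if friction is still changing.

The single ramp is better for screening initial slip across speeds. Repeated ramps show whether shear changes the cream, but mix speed effects with drying, so keep the first ramp separate if you use them. Switch to silicone pins if the sheet wrinkles, swells or won't mount securely. They are usually more repeatable, though less like skin.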